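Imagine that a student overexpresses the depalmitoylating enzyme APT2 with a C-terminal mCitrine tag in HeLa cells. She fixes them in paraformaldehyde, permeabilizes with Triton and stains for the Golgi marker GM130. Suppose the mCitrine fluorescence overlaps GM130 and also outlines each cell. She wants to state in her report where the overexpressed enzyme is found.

**1. The enzyme here is APT2. Why does that matter?**

It is its relative, APT1, that mCitrine shifts from a mainly mitochondrial distribution to the Golgi and plasma membrane, though labs' findings vary. Overexpressed APT2 occupies those two sites with either a small tag or mCitrine.

**2. Does she need a different preparation?**

She does not. SDS and heat are used to reveal endogenous APT1 that antibody staining misses, and she is viewing APT2 by its tag's fluorescence.

**3. What should she write?**

She should report that overexpressed APT2-mCitrine localizes to the Golgi and plasma membrane.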